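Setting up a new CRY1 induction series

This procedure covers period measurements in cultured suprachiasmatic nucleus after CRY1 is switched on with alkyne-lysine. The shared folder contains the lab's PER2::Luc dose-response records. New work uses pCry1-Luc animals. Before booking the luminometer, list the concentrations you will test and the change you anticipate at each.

1. Revise the stored effects before using them. PER2::Luc alters a protein that binds CRY1, and that line seems less responsive than pCry1-Luc with its native PER2.
2. Allow another 0.7–1 h of lengthening throughout 1–10 mM, because responses at the stronger doses can roughly double.
3. Include the concentration that previously seemed inert, since it may now slow the clock by most of an hour.
4. Verify your figures in both lines using one viral stock, because supporting data are few and the cause remains uncertain.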